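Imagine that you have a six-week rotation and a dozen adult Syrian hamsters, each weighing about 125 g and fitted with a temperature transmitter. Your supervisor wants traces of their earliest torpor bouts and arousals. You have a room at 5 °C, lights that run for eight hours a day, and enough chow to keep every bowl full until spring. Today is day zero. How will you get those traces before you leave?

Acclimate them for three full weeks, then step their food down to 10 g, 5 g and finally 3 g daily, clearing hoards and keeping water available. Shortage triggers hibernation in this species, so expect onset around day 31, whereas full bowls mean roughly three months. Start restriction at 115–135 g, and never rush acclimation, because heavy or poorly acclimated animals often fail to keep cycling. Failed arousal can kill, so you need explicit approval, temperature logging, daily breathing checks and agreed rescue limits. These timings come from one laboratory, so pilot your chosen food.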